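A proteomics analyst naturally expects that bad database entries can be weeded out after a search. However, a wrong peptide of identical mass can win a spectrum from the right one, and deleting the winner does not reinstate the loser. The search must be repeated with fewer impostors.

In cell-free protein synthesis, natural transfer RNAs can capture codons allotted to laboratory transcripts, even at matched concentrations. Their chemical modifications probably give them the edge, so each reader's share has to be measured.

In both cases, a capable participant fails because something else takes what it needs.

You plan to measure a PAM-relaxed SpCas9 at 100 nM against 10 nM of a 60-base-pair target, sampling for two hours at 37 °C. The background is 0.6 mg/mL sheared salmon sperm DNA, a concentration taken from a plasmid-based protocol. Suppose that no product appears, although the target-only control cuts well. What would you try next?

A dose chosen for one contender has been applied to another, with no increase in what they contend for. A stronger contender can then shut out the intended partner.

| Role | Search | Translation | Cleavage |
|---|---|---|---|
| Limited item | Spectrum | Codon | Active Cas9 |
| Loser | True peptide | Transcript | Target |
| Taker | Wrong variant | Natural tRNA | Probably salmon DNA |

Calling the variant incapable in any background would overread the blank gel.

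Sheared genomic DNA inhibits much more than plasmid of equal mass, enough here to erase detectable variant cleavage and collapse wild-type amplitude. Unlike bad database entries, it belongs in the experiment, so reduce it before trying longer incubations. Pilot each competitor at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL. Report amplitude and rate wherever product is measurable, and a detection limit elsewhere.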